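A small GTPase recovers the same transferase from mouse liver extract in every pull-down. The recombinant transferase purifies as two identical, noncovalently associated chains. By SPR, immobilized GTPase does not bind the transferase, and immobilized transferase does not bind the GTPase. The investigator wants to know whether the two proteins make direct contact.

Both runs used paired chains. Concentration favors pairing, so extract can offer an interface that purified protein buries. Testing that interface requires separated subunits.

Sparse, light amine coupling tethers most dimers by one chain. A 30–60 second pulse of 10 mM glycine, stepped from pH 3 toward 2, can wash away the other. Because response tracks mass, dissociation gives R(after) = R(before)/2 in running buffer. Verify that halving, then titrate the GTPase again before rejecting the hit. Experimental support is slim, so exclude stickiness with unrelated analytes and an unrelated acid-treated protein.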